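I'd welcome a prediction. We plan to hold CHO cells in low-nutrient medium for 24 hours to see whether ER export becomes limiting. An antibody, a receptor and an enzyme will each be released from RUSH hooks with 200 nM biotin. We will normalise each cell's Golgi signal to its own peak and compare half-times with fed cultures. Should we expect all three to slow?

The usual concern is that hungry cells make less reporter, but normalising to each peak takes care of simple brightness differences.

I'd look instead at the step your measurements have in common, because one disturbance there can look like several independent discoveries. Yeast mutants that burst, succumb to a wall-targeting drug and signal wall stress seem thrice proven to have weak walls. Yet retained glycerol can explain everything, probably by raising internal pressure.

Your three half-times all include biotin uptake and unhooking. If low nutrients slow either, all three will lengthen, and you could blame export wrongly.

So they may well slow, but that wouldn't establish a general defect. In long-starved human epithelial cells, RUSH can stay delayed while other cargoes appear normal. The cause is uncertain, and CHO cells need checking. Add an aggregating FKBP cargo released with 50 µM SLF ligand, plus endogenously tagged ERGIC-53, which needs no trigger. Include a 2-hour starvation to check that each detects slowing. If export is generally impaired at 24 hours, both should lag too.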